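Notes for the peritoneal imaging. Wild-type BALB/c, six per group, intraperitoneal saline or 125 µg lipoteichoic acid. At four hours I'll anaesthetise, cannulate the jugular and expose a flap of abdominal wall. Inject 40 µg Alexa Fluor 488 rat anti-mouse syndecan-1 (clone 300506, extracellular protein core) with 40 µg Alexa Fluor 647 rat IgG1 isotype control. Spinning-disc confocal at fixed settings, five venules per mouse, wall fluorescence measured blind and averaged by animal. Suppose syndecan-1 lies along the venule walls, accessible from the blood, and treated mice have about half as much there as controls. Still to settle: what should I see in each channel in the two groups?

The antibody recognises the extracellular core, so it should bind from the blood and accumulate where syndecan-1 lies. The isotype reports nonspecific sticking and leakage in the same vessel. It wouldn't reveal cross-reaction with another wall molecule, but that molecule would have to be abundant and bind this monoclonal well to rival an accessible intended target, and nothing here suggests that. With equal doses and fixed settings, brightness should roughly follow the amount of syndecan-1.

The 488 channel should therefore outline the venule walls in both groups, at roughly half the background-subtracted intensity after lipoteichoic acid. The 647 channel should show little or no wall staining in either group, just faint circulating antibody and perhaps some diffuse leakage around inflamed venules.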